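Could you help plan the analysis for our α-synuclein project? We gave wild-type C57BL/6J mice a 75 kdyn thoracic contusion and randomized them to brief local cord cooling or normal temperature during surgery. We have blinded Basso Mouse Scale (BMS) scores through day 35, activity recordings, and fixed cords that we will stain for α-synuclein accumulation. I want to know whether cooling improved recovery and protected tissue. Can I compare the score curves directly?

Comparing untreated BMS curves is standard, and its weakness is that poor drive to surviving circuits can look like tissue loss. That matters in animals with altered dopamine signalling, especially constitutive α-synuclein knockouts, where scoring before and after a D1/D5 agonist helps interpret a deficit. Your mice are all wild type, and α-synuclein is simply something you stain for. There is no inherited difference in dopamine function between the arms, so compare the curves directly.

1. Confirm that baseline scores, delivered force and cord displacement were comparable between arms.
2. Fit a repeated-measures model with treatment, day and their interaction, treating the mouse as the experimental unit. Report the differences with confidence intervals.
3. Report the proportion achieving plantar stepping, meaning a BMS of at least 4.
4. On coded sections, count axons and neurons to about 600 µm from the epicentre, since white matter area alone can miss differences. Examine the sexes separately if you used both.

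Higher scores would support improved recovery, and higher counts would support tissue protection.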